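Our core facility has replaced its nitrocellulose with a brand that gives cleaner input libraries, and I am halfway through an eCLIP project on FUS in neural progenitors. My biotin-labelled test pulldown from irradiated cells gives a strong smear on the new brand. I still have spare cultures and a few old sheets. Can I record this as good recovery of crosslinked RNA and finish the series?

Add a no-UV comparison first. Even a cleaner membrane can retain more non-crosslinked sample RNA, which inflates the smear. Expect roughly a tenth of the signal, sometimes a fifth or more, though evidence across products is limited.

1. Pull down FUS from equal amounts of irradiated and unirradiated cells, and ligate biotinylated cytidine instead of the adapter.
2. Run the pair side by side, split across both brands, and detect by chemiluminescence.
3. Quantify the excision region at one unsaturated exposure, subtracting local background. Unirradiated divided by irradiated estimates the UV-independent share.
4. Investigate shares above roughly a fifth. Less unirradiated signal on the old brand implicates the membrane, whereas two faint lanes suggest poor crosslinking or recovery.
5. Check inputs for foreign sequences separately.
6. Before discarding anything, sequence replicates on both brands. Compare fold-enrichment over size-matched input, significant peaks, and repetitive and abundant RNA families.

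This background usually barely alters eCLIP enrichment. If the brands agree as closely as replicates do, finish the series.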